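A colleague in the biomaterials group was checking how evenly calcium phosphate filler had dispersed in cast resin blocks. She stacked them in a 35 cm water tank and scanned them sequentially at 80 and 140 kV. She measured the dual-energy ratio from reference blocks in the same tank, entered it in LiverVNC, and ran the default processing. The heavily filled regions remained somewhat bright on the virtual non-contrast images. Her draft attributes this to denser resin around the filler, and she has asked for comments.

The ratio was measured in a 35 cm tank and then entered with the iodine beam-hardening correction still active. That correction assumes a head-sized iodine ratio and adjusts it to the object, so the tank's size has been counted twice. Substituting a small-tank ratio would not cure this, because calcium's ratio varies less with size than iodine's and would still be overcorrected.

One might argue that a large tank lowers the ratio, so any error should make the filler too dark. That is an unsafe assumption. In sequential 80/140 kV imaging, the ratio can increase with size. The recovered fraction of the true concentration is approximately (R_true − 1)/(R_effective − 1), so an excessive effective ratio removes too little mineral. Around a fifth could be missed, and it would stay in the image looking just like denser resin. Moving to split-filter mode offers no escape, as its ratio can decrease with size and the correction can then saturate the output at either extreme.

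She should do the following before interpreting the brightness.

1. Scan several known filler loadings and an unfilled block in the large tank, then in one of about 20 cm.
2. Fit 80 kV HU against 140 kV HU for each tank. The two slopes establish the trend, which needs measuring because the evidence across scanners and materials is thin.
3. Disable the iodine correction and use the large-tank slope for the existing scans.
4. Select fat and resin as the basis materials.
5. Build an enhancement-versus-concentration calibration for each tank under those settings.
6. Compare the references' virtual non-contrast values with the unfilled block. Differences that increase with loading indicate too high a ratio, while increasingly negative ones indicate too low a ratio.

If the bright regions disappear on reprocessing, the claim about denser resin should come out of the draft.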